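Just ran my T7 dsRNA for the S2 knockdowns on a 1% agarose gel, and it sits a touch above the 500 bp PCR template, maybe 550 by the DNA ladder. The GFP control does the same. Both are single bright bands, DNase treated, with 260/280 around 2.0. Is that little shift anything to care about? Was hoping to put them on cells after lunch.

No, that shift is normal, so go ahead after lunch. dsRNA runs a little slower than DNA of the same length, and single bright bands with the same shift in your GFP control are what you want to see.

If you're using the standard bathing method:

1. Check the concentration using about 45 µg/ml per A260 unit for dsRNA.
2. Plate 1 million S2 cells in 1 ml serum-free medium per well of a six-well plate.
3. Add about 15 µg dsRNA, with the same amount of GFP dsRNA in the controls, and swirl.
4. Leave for 30 to 60 minutes before adding 2 ml complete medium, since serum reduces uptake.
5. Check knockdown by qPCR at three days, allowing four or five for stable proteins.

Use qPCR primers outside the dsRNA region, or carried-over dsRNA can be amplified and hide a good knockdown.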